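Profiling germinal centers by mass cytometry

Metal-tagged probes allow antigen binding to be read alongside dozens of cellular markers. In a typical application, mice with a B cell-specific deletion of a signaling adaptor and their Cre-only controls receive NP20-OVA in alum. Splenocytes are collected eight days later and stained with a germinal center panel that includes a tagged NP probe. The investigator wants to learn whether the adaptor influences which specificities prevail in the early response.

Lower the hapten density until NP-specific and OVA-specific cells coexist, and add a separately tagged OVA probe. With NP20-OVA, avidity lets NP binders exclude nearly all their rivals, so no instrument has much increase in dominance left to detect. Pilot conjugates near 3 and 9 NP per OVA in wild-type mice, keeping one that favors OVA and one that favors NP. Under each, compare genotypes by the per-mouse ratio of normally dominant to subdominant binders. If the adaptor restrains dominance, deletion should favor OVA with the first and NP with the second.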